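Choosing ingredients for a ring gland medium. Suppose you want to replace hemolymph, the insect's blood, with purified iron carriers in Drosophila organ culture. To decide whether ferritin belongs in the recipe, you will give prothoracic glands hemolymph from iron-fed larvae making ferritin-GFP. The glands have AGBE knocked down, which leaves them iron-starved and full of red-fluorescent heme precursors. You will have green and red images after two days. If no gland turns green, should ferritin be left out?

Most people would keep only the proteins they can see entering the tissue. That rule could discard the ingredient you need, because this hemolymph substantially reduces red fluorescence in cultured AGBE-knockdown glands while leaving no detectable GFP.

Choose ingredients by their ability to relieve starvation instead. Add 100 µl hemolymph per 1 ml Schneider's medium with 10% fetal bovine serum, incubate at 25 °C, and compare red fluorescence with that in unsupplemented medium. Include hemolymph from iron-depleted donors, which leaves these glands red, and fat bodies secreting the iron carrier transferrin-1, which rescue them.

Ferritin is the leading candidate. Hemolymph from iron-fed transferrin-1 knockdown larvae works almost as well as normal hemolymph, whereas 1 mM ferric ammonium citrate fails. The case for its uptake is nevertheless indirect, so once you see rescue, try removing ferritin from the transferrin-depleted hemolymph to learn whether the activity goes with it.

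For the recipe, the deciding test is whether ferritin works alone. Compare purified iron-loaded and iron-free ferritin, and measure gland iron too. Include ferritin if only the loaded form lowers red and raises iron.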